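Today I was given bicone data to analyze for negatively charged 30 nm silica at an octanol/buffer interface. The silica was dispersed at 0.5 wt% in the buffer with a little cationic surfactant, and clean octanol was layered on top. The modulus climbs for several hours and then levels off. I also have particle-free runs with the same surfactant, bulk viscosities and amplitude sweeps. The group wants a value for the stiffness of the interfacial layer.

The usual approach is to compare with the blank and quote the plateau modulus within the linear range. Is there any reason not to?

I would hesitate if dense, charged particles were suspended in the octanol. Water entering that upper phase can apparently destabilize them, and the aggregates land on the interface and raise the modulus without adsorbing. That arrangement calls for settling tests at different water contents, since presaturation may make matters worse.

Here the silica is in the buffer, underneath the interface. Anything that aggregates sinks toward the floor of the cup, so it cannot build a sediment on the interface. I can proceed normally.

I will confirm that the torque is comfortably above the instrument's limit, correct for drag using both bulk viscosities, and check from the amplitude sweeps that the time sweep strain was in the linear range. Then I will average the storage and loss moduli over the plateau and report them beside the surfactant blank, stating frequency, strain, temperature and interface age.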